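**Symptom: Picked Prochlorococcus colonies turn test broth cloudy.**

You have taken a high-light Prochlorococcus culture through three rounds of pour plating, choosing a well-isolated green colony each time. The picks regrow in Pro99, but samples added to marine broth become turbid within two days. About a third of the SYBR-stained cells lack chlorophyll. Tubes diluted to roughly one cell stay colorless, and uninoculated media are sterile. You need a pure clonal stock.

**Likely cause.** Heterotrophs probably swim through the soft gel, so even distant colonies acquire them. Extreme dilution removes them along with the support that Prochlorococcus often needs. Antioxidants replace only part of that support.

**Remedy.** Grow single cells on a membrane above living helpers, and dry the inoculum completely.

1. Transfer the culture repeatedly in exponential phase and recount. Heterotrophs should be under half of all cells, preferably under a tenth.
2. Raise a helper, such as Alteromonas or Henriciella, to mid-exponential phase in marine broth.
3. Boil sterile seawater with 0.3% low-melting-point agarose. At 45°C, add Pro99 nutrients, fresh sodium sulfite to 1 mM, and sodium bicarbonate to 6 mM. At 35°C, mix in 100,000 helpers/mL. Pour 15–20 mL portions and allow at least ten minutes to set.
4. Prepare 500, 250, and 125 Prochlorococcus cells/mL.
5. Place a 47 mm, 0.2 µm polyethersulfone filter on each plate at the last moment, since early placement slows drying. Add twelve 10 µL spots.
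6. **Leave the plates in a laminar flow hood for 30–60 minutes, until every spot is dry.** Remaining liquid lets contaminants swim and multiply.
7. Seal and incubate upright in normal growth conditions, alongside separate undiluted spots and pour plates. Avoid warm shelves, which cause condensation. Allow two weeks for dense spots and four to six for individual colonies.
8. Move many separate colonies from the most dilute spots into 200 µL of medium each. Test 20 µL in 180 µL of marine broth for three days. If it stays clear, look for SYBR-positive cells without chlorophyll, and look again after scale-up. Replate contaminated picks.

**Confirmation.** At 125 cells/mL, full recovery gives about 1.25 colonies per spot and 29% blank spots. Much poorer recovery leaves single-cell origin in doubt.

**If it still fails.** Some strains do not respond. Switch helpers if only the controls grow. If pour plates fail too, consider liquid dilution with helpers that you remove later.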